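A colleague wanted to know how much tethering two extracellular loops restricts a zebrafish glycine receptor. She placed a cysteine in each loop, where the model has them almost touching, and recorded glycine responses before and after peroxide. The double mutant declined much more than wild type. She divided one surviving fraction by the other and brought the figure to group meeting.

That figure may blame the tether for current lost another way. Peroxide can inhibit through one unpaired cysteine, beyond rescue by DTT, and wild type cannot reveal this. She should add both single mutants, take R as current after treatment over current before, and estimate inhibition as 1 − R_double × R_wildtype / (R_single1 × R_single2). On fresh cells, she should try 1 µM copper sulfate for about 40 seconds, confirming that inhibition survives washing and reverses with DTT. Those conditions rest on one pair in another channel, so she should test all four constructs, wild type first, and use whichever reagent disturbs the controls least.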